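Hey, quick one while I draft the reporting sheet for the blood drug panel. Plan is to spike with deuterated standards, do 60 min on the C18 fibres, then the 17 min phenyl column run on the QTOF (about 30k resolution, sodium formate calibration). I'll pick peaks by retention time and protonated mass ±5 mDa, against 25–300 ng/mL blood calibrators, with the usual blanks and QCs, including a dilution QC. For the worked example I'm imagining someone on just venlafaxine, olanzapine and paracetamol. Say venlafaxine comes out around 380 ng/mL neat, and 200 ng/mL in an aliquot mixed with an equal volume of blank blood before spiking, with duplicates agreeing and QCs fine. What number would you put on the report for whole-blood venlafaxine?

The neat result of 380 ng/mL lies above the 300 ng/mL top calibrator, so it is an extrapolation. The diluted aliquot is within range and gives 200 × 2 = 400 ng/mL. Diluting with blank blood before spiking preserves both the matrix and the internal standard concentration, so two is the correct factor.

Fibre or detector saturation could depress the neat reading, but the results differ by only 5%, within ordinary assay variation. The passing dilution QC supports the diluted value.

A co-eluting compound within 5 mDa of protonated venlafaxine, m/z 278.211, would also dilute proportionally, so agreement alone does not establish selectivity. However, olanzapine at about 313.148 and paracetamol at 152.071 are far away. The desmethylvenlafaxine isomers, at 264.196, could be confused with each other but not with the parent. Nothing in this medication list offers a plausible interference.

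The report should give whole-blood venlafaxine as 400 ng/mL, noting that it was measured after twofold dilution. The neat 380 ng/mL belongs in the worksheet as an above-range result and should not be averaged in.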